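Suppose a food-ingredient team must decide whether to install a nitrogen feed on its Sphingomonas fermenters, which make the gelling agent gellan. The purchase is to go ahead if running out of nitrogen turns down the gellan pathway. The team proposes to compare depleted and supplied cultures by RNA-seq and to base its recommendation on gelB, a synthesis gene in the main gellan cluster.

**1. Where does the gelB number come from, and what does it cover?**

RNA fragments are sequenced and assigned to genes, so the count reflects RNA from gelB's stretch of DNA, including antisense RNA if the library is unstranded. It does not measure the other genes or gellan.

**2. How could it lead to the wrong purchase decision?**

A flat or rising gelB could get the feed rejected even if other genes and gellan were declining. Nitrogen starvation produces just such a split in one Microcystis strain's microcystin cluster, where counts move both ways or not detectably while product per cell diminishes. Whether Sphingomonas shares this behaviour needs measuring.

**3. What evidence should the team use?**

It should obtain strand-specific counts for the entire cluster from three depleted and three supplied cultures. RNA, gellan per cell and a nitrogen-stress indicator should be collected together, at a set time daily, through depletion and resupply. Leaner plans have yet to be weighed against this one. The team should read each gene beside gellan and decide on the feed from that combined record.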